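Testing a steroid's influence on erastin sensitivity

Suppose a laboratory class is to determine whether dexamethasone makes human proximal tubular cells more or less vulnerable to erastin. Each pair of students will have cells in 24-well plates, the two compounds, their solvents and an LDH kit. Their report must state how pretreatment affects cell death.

The answer can depend on when the students look. Dexamethasone sensitizes at least one such cell line to erastin at 16 h, yet protects it at 24 h. Early excess death is therefore no guide to the later outcome.

Pretreat sister wells for 16 h with 1 µM dexamethasone or vehicle, then add 5 µM erastin. Harvest one set after 16 h and another after 24 h, comparing percentage LDH release with vehicle at each harvest. Require two statements in the report, giving the direction at each hour.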